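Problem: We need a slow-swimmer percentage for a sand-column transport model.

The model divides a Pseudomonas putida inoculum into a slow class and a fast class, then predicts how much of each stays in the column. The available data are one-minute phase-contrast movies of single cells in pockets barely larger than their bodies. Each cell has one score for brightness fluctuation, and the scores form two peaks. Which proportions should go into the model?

Do not enter the peak areas yet. Your model assigns lasting identities, but a tightly confined swimmer can pass in and out of long sluggish spells. Cells filmed during those spells inflate the slow class and distort the retention prediction.

Return to each pocket's mean-intensity trace. In sliding 5-second windows, calculate M = SD(window)/SD(empty pocket). Pool the values with equal weight per cell. If there are two modes, fit two Gaussians and place a threshold where the weighted curves intersect. Check whether individual cells visit both levels, and find q, each cell's share of windows below threshold.

Only cells with q near one are candidates for the slow class. A cutoff of 0.9 is an untested starting value, so vary it. Note how many candidates resemble nonmotile controls. Mean q describes time spent slow and should not set the class size.

Recalculate on shortened movies. If the slow fraction is still declining at full length, use it as an upper bound and film longer. Before predicting column behavior, check unconfined swimming by tracking, and remember that switching may differ between pockets and sand pores.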